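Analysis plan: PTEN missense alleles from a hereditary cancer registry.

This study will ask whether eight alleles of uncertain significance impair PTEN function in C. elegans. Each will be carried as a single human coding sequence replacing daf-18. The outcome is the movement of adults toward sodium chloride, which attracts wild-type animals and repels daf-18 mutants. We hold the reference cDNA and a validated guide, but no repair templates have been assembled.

All alleles will share one layout: native promoter, GFP::T2A, PTEN with stop codon, unc-54 3′ UTR, and a retained loxP-flanked neomycin resistance and pharyngeal GFP cassette. A plain swap preserving the daf-18 3′ UTR can behave as a null despite full-length mRNA, leaving no function for a variant to lose. Because the decisive element is unknown, none will be dropped. The matched null will omit PTEN.

Gradients will form overnight from a 50 mM NaCl plug. We will run 100–200 adults per plate for 40 minutes and calculate (A−B)/(A+B) from the salt-zone count A and control-zone count B. Plates will be the replicates, with wild type, null and reference tested on the same day.

Variant construction will begin only when reference PTEN exceeds the null by comfortably more than plate variation. Otherwise we will test tissue-directed overexpression from an array, and will not accept sequencing or RT-PCR as proof of adequate expression.

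Each allele will be compared with the humanized reference, since rescue may be partial. Inactive G129E should resemble the null.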